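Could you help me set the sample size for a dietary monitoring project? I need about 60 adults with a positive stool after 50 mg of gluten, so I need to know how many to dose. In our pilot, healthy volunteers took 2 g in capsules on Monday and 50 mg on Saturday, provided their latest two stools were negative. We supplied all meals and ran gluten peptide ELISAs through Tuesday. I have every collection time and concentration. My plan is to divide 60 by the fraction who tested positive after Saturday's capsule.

That fraction may be too high, which would leave you short of participants. Monday's 2 g can reappear in stool a week or more later, after several negative days, at the concentrations you would expect from 50 mg. Your two negative stools do not exclude this.

First, time each positive from both doses. Allow 0.5 to 3 days for 50 mg and 0.5 to at least 8 days for 2 g. These windows are provisional, since evidence is sparse and rebound frequency is uncertain.

Second, attribute only positives that fall in one window. Tuesday is day 8, so Saturday's whole window overlaps Monday's. Mark every apparent small-dose detection "indeterminate, possible carryover". The timing fits the new capsule, but delayed excretion cannot be excluded.

Third, report the rate with those cases counted as detected and then as undetected. Your lower figure will be zero. The pilot cannot isolate the small dose, so it cannot fix your sample size by itself.

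Fourth, obtain a usable rate. I would repeat the pilot with 50 mg first, leaving about four days before any further dose. Beforehand, require more than a week without gluten as well as negative stools. Two weeks is a cautious, untested choice. Collect and homogenise every stool and assay at least two aliquots. Add urine tests to flag dietary lapses, remembering that they can miss small ones.

Alternatively, give comparable volunteers only Monday's dose, keeping the same collection times and two-negative rule. With their positive fraction c and your pilot fraction q, estimate true detection as p = (q − c)/(1 − c), assuming independence.

Finally, calculate 60/p. Purely for illustration, q = 0.60 and c = 0.20 give p = 0.50, so you would dose 120 people where your plan suggested 100. That yields 60 positives only on average, so add a margin for chance, dropout and uncertainty in p.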